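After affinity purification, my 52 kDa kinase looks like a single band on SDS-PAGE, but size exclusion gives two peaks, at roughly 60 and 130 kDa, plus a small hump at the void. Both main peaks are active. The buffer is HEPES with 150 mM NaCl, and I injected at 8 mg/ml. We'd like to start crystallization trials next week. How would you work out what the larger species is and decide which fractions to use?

The larger species is most likely a dimer, and I'd use the centre of the 60 kDa peak for the first trials. Discard the void material, which is probably aggregate.

1. Reinject each peak, both promptly and after a night at 4 °C. If each regenerates both peaks, they interconvert. If they stay separate, you can treat them as distinct samples.
2. Run both on SDS-PAGE with and without reductant, adding about 20 mM N-ethylmaleimide before denaturing the nonreduced samples. A band near 104 kDa that disappears on reduction indicates a disulfide dimer, which 1 mM TCEP should suppress.
3. Inject the starting material at 1 and 8 mg/ml. A smaller share of the larger peak on dilution indicates reversible association, so try 300 mM NaCl with 5% glycerol.
4. Use SEC-MALS or mass photometry if available, because elution position also depends on shape. Weak dimers may dissociate at mass photometry concentrations.

Concentrate the monomer to about 10 mg/ml, spin it, and recheck an aliquot by SEC. Screen it with and without a known inhibitor or 1 to 2 mM AMP-PNP plus 5 mM magnesium chloride. If the dimer is stable, screen it separately, and if the two exchange quickly, use whichever buffer gives one symmetrical peak. An intact mass is also worthwhile, since mixed phosphorylation can hinder kinase crystallization.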